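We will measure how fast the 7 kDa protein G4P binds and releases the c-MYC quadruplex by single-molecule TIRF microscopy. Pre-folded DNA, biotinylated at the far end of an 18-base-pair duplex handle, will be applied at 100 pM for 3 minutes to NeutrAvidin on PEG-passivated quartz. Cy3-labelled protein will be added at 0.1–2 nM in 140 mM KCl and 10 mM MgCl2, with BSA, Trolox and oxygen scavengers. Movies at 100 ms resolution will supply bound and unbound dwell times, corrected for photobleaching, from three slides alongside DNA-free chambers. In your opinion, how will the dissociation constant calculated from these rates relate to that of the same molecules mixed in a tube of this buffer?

In this method, a Cy3 spot appears when a protein binds a tethered quadruplex and vanishes when it leaves or bleaches. Bound dwell times give the off-rate, while unbound dwell times and the protein concentration give the on-rate. Their ratio is the dissociation constant. The sparse DNA barely depletes the protein, the bleaching correction removes the main bias in bound times, and the DNA-free chambers reveal nonspecific sticking.

Could tethering obstruct binding or distort the quadruplex? For that to matter, the binding site would have to be held against the surface, adsorbed to it or crowded by its neighbours. Here the biotin is at the far end of a stiff duplex roughly 6 nm long, which is ample clearance for a 7 kDa protein only a few nanometres across. PEG suppresses adsorption, and individually resolved molecules are hundreds of nanometres or more apart. The c-MYC quadruplex is also pre-folded and very stable in 140 mM potassium, and a single attachment point puts no appreciable strain on it. Immobilising the DNA removes its contribution to diffusion, but the smaller, faster protein accounts for most encounters anyway.

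I therefore expect the dissociation constant from the rates to agree with the solution value for the same labelled protein and DNA construct at the same temperature, within roughly twofold. The design is suitable as written, and the three slides will give an estimate of its reproducibility.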